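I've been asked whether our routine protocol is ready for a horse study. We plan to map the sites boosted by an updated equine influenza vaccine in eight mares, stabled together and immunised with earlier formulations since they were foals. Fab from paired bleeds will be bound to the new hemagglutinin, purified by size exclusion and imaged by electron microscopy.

I'll see only what withstands the processing, and processing tends to erase the least stable signals. Rice leaves made transparent can lose some fluorescent reporters but keep others, possibly through poor fixation. That is only a shared pattern, but it makes me ask what is unstable here.

The mares may recall antibodies fitted to earlier formulations. Their Fabs could leave the new antigen during purification, and I'd undercount boosted sites.

So it isn't ready. In people, such Fabs can show on an older strain, but that evidence is slim, and for horses this is a suspicion. I'll get the earlier strains from the vaccination records and pilot three mares, mapping both bleeds separately on old and new hemagglutinins. I'll keep any antigen that reveals an additional boosted site.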